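In at least one human astrovirus, infecting Caco-2 cells after cold binding, escape from neutralizing antibody lags genome release measured with neutral red, although uptake physically comes first. Escape here means that antibody added after warming no longer blocks infection. Genome release is half complete after about 45 minutes of warming, whereas half-escape takes about an hour with one monoclonal antibody and two hours with one polyclonal serum. It is tempting to borrow a warming interval from genome release or from another antibody, but you can then end up sampling well before half-escape.

**Is escape always slow?**

No. Most bound infectious human metapneumovirus escapes antiserum within 10 minutes in BEAS-2B cells, before or alongside fusion. With other viruses, cells or antibodies, allow for either fast or slow escape.

**Why does astrovirus escape lag?**

The choice of antibody changes the half-time, so the likely explanation is that the antibody step contributes to the measured time. Concentrated antibody might hinder entry, but this is unproven, and it could instead inactivate virus that has already begun entering. The smaller lag with the monoclonal could also reflect assay differences or experimental error.

**How should I choose the interval?**

By default, run a vehicle-only curve with your own virus, cells and antibody. Use paired wells with and without antibody at 0, 30, 60, 120, 180 and 240 minutes, adding 5, 10 and 20 minutes for viruses other than astrovirus. If many foci survive at time zero, strengthen or change the antibody, or correct premature warming, then repeat. If almost none survive, interpolate the half-time.

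If the first warmed sample already exceeds half-escape, sample earlier before interpolating. If escape is below half or still rising at the end, sample later.

**Does complete neutralization at time zero make this a true uptake time?**

No. The monoclonal, applied as 1:50 ascitic fluid for 1 hour, leaves essentially no foci at time zero, but that only shows that it neutralizes bound virus. If you need true uptake time, the first thing to try is inactivating surface virus chemically or biochemically without antibodies, although whether this gives a truer time is unproven.

**Can I still compare conditions?**

Yes, with an identical antibody step throughout. Knocking out the coreceptor FcRn slows both astrovirus escape from the monoclonal and genome release nearly threefold. For drugs, other knockouts or serum, check the fold change against an antibody-free assay.

Set the interval from your own curve, make a new curve whenever the reagent or procedure changes, and report the result as an escape time.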